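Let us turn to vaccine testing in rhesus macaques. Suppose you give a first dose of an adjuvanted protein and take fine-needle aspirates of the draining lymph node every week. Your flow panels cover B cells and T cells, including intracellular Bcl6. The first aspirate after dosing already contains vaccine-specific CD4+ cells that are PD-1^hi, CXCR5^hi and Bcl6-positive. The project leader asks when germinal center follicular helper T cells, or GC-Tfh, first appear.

You may want to answer "week one," but that could be too early. In mouse nodes draining an influenza infection, cells enter this gate before germinal centers exist. Their Bcl6 is well above naive levels, yet only matches that of cells with intermediate PD-1 and CXCR5. Once germinal centers mature, the same gate holds far more Bcl6. Both stages score as positive, so percentages conceal the change.

Ask two things at every visit. First, are there germinal centers? Count GC B cells, and image a biopsy if possible. Second, how much Bcl6 is there? Keep your gates fixed and record mean fluorescence intensity. Subtract the naive value from both the high and intermediate values, then divide high by intermediate. A ratio near one suggests the early stage. Say "GC-Tfh" only when it is clearly above one and germinal centers are present. Show raw intensities too, because the denominator can move.

Findings differ between laboratories, and macaques need not follow mice, so test both the pattern and its timing in a pilot.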